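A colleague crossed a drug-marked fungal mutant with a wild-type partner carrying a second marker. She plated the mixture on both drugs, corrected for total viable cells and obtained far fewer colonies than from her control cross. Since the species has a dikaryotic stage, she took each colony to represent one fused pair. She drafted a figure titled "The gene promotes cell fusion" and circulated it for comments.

These colonies appear only when cells fuse and their products then multiply. Her title overlooks that second factor, which a dikaryotic stage does not secure. Where nuclei often unite early, as in *Cryptococcus deneoformans*, deleting KAR5 on just one side leaves a quarter to a third of the colonies without impairing cell fusion.

She should repeat both crosses with one fluorescent parent, scoring transfer in around 100 conjugated pairs after 24 hours. Her title stands if the mutant's fused fraction falls well below the control's. Otherwise, she should check pairing and track whether fused cells grow.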